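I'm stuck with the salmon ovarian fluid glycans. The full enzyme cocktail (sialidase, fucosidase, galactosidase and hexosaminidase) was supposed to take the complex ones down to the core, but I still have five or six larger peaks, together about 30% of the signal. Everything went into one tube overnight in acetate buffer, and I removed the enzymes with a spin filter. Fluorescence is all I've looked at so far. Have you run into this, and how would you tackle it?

My first bet is oligomannose glycans, since your cocktail has no mannosidase. Check whether those peaks were there before digestion and match RNase B glycans, then try jack bean mannosidase overnight at pH 5 with zinc.

Next are resistant sialic acids, such as KDN or O-acetylated forms, which occur in salmonids. If the peaks bind an anion exchanger, try 2 M acetic acid at 80 °C for two hours, dry, and redigest.

Neutral survivors may have bisecting GlcNAc or galactose-capped, fucosylated antennae, which in zebrafish eggs resist both bovine testis galactosidase and alpha1-3,4 fucosidase. Try Streptococcus pneumoniae beta1-4 galactosidase, then almond fucosidase, then the cocktail with extra hexosaminidase. That galactosidase may also miss the cap, so check survivors for extra hexoses by mass.

Run these on separate aliquots, alongside one given fresh cocktail and a known complex glycan to catch incomplete digestion. Save some for LC-MS, which is the quickest way to sort these out if you have access.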